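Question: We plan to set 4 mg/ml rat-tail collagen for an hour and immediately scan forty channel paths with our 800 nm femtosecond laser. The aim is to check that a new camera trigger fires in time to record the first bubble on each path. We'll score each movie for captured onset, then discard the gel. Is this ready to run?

Best answer: You are inflating cavities in a material that has only just become solid, and such cavities can disappear when their gas does, probably because the surrounding network is still weak. In fresh collagen this closes laser-written channels, which is why people who want perfusion age the gel for about a day.

To spoil a result, though, that closure has to affect something being measured. Your score is settled when the bubble first appears. The channels may well shut afterwards, but that cannot change whether the camera started on time.

Go ahead in one session. Use a dose that produces bubbles, record the forty scans, and count the movies that include the onset.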